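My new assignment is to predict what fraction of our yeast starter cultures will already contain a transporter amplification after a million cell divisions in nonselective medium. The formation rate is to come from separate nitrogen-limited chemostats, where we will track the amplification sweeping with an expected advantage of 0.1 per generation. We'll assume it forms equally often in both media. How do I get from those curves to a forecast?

With formation rate μ and B divisions, the chance of at least one event is 1 − exp(−μB). Everything rests on μ. If it were 10⁻⁷, about 10% of starters would carry the amplification, but a fourfold overestimate would have me predicting 33%.

That is the size of error I risk with Wright–Fisher. Given simulated chemostat sweeps this fast, it overshoots μ three- to fivefold, perhaps compensating for timing errors from leaving out overlapping generations and nutrient-limited growth. Matching effective population size doesn't rescue it. Nor would carrying its uncertainty into my forecast, since its credible region misses the true value. It does get s right, so a competition assay would give me false comfort.

Here is what I'll do instead.

1. I'll collect the vessel volume, dilution rate D, feed concentration S₀, yield Y, half-saturation constant k and ancestral maximum growth rate.
2. I'll represent the ancestor, the amplification and other beneficial mutants, each with maximum growth rate rᵢ and actual growth gᵢ = rᵢS/(S + k).
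3. I'll couple their densities to nutrient S through dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y.
4. Over each short step Δt, I'll draw Poisson divisions and washouts with means nᵢgᵢΔt and nᵢDΔt, where nᵢ is cell number. New mutants will also be Poisson, averaging their formation rate times the ancestral divisions.
5. I'll count a generation as ln(2)/D and set r_variant = r_ancestor × (1 + s/ln(2)).
6. I'll simulate across plausible μ and s, train a neural posterior estimator, and apply it to our curves.

Without a direct measurement, μ will still depend on the model, so I'll state which one I used. The forecast will come from passing each chemostat posterior draw through 1 − exp(−10⁶μ) and reporting the median and 95% interval.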